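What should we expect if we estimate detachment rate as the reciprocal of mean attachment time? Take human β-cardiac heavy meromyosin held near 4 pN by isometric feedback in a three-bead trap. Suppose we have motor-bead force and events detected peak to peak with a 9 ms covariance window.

The usual estimate, k = N/T for N events totalling time T, trusts every ending. Yet brief covariance rises can register as detachments, as seen on one instrument. If m occur while myosin stays bound, N true attachments give roughly (N + m)/T, an overestimate.

Real detachment lets force relax, so force holding longer than after clear detachments at 4 pN marks a suspect gap. This suggests a rule, still unvalidated. Before filtering, merge those gaps if they last under 18 ms (two windows) and never reach baseline, then report k both ways.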